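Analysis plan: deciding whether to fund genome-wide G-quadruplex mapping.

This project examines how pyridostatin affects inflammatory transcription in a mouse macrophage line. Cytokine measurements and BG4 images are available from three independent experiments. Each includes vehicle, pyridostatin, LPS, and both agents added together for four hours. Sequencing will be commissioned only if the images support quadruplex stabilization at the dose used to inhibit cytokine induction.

The funding decision will rest on the wells that received no LPS. For each experiment, we will calculate R = mean nuclear BG4 with pyridostatin alone / mean nuclear BG4 with vehicle. We will proceed if R consistently exceeds one, and the mapping will include this pair.

A flat result in stimulated wells will not stop the project, because concurrent LPS can abolish the staining increase while cytokine inhibition persists. Evidence for that interaction is narrow, so we will report those wells separately. Passing this criterion will not establish that quadruplexes mediate the inhibition.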